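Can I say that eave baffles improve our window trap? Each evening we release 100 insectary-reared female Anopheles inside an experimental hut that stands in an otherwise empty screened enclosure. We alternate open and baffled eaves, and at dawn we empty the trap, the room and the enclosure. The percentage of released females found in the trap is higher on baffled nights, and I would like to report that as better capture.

Go ahead and report it as better capture, provided the confidence interval supports the difference. Divide each night's trap count by the 100 released, and compare configurations with a binomial model that allows for sleeper and night-to-night variation.

Trap percentages can mislead when wild mosquitoes have to find their own way in. The usual figure is then trap/(trap + room), and baffles may keep some mosquitoes out. A smaller room count can lift that figure by about 20 points while the trap catches no more, so the separate counts have to decide what it means.

You put a known number inside, however. The baffles have no influence on how many enter, and your denominator is the same every night. A higher percentage therefore is a higher catch.

Give the trap and room counts alongside it, and state that the result concerns mosquitoes already indoors. Findings on baffles differ between labs, so check nightly trap counts with wild mosquitoes before promising the same gain in village houses.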